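"We couldn't knock it out, so the parasite must need it." That inference trips up malaria geneticists. Some constructs simply fail, even against genes the parasite can spare, and repeating the selection repeats the fault. Screen a largely redundant family, and most of your essential genes may be technical failures. A modest error rate on a common class can overwhelm a rare one.

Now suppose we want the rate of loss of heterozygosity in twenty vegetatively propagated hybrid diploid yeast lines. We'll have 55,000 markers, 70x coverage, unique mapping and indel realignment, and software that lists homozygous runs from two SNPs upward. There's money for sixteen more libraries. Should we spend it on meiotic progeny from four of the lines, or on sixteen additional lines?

Notice that we are again picking a few oddities out of a multitude, with no idea how often the normal ones fool us. Our spare genes are the markers that stayed heterozygous, and our failed constructs are the little runs wrongly read as homozygous. Extra lines would bring their own false runs, and we'd publish tighter error bars around a rate that is too high.

You couldn't deduce where the trouble starts, so I'll tell you. Even with data this good, tracts with fewer than ten SNPs can be artifacts, especially at two or three. The suspected culprit is genotyping the diploid.

So choose the progeny: one tetrad per line, all four spores. A real tract gives you 4:0, while 2:2 or the odd 3:1 tells you both alleles were still there. Start with a minimum of ten SNPs, move it to where those contradictions cease, and apply it to all twenty lines. Anything shorter stays uncounted until you confirm it independently.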